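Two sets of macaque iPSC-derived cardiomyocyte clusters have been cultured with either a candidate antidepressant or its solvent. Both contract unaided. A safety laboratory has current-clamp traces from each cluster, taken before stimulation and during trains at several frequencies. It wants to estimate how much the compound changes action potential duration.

Let duration depend on cycle length L and take-off voltage V. For small differences between groups,

ΔAPD ≈ D + aΔL + bΔV,

where D is the direct effect on repolarisation, and a and b are sensitivities.

Pacing makes ΔL zero. However, if ΔV develops late in diastole, as faster hERG closure could cause, early stimuli shrink it too. A real contribution, bΔV, is lost.

Spontaneous beats retain that term. Comparing them at overlapping cycle lengths removes aΔL and leaves D + bΔV. Therefore, test both spontaneous and paced APD90, each at half your significance threshold, averaging at least ten successive stable beats. Measure V just before excitation, alongside maximum upstroke velocity, which falls as depolarisation inactivates sodium channels.

Next, capture requires a refractory period shorter than L. Raising frequency thus trims the long end of the APD distribution. Base the paced comparison on 1 Hz and below where possible, and state each group's captured fraction.

The voltage term is inferred, and its size is unknown. Check whether your own ΔV disappears during stimulation.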